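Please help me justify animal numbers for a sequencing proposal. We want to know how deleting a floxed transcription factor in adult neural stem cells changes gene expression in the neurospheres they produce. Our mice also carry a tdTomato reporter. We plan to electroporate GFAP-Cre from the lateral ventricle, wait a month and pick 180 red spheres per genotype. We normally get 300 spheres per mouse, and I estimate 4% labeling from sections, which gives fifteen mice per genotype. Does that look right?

Your arithmetic is right, but the 4% does not apply to sphere founders. Electroporation from the adult ventricle mainly reaches the ependymal layer, and a GFAP promoter or an eight-week wait does not overcome that. Fifteen mice could give you no usable red spheres. Build the proposal this way.

1. Change how you deliver Cre. Cross GFAP-CreERT2 into your floxed reporter line and induce with tamoxifen. This matters more than anything below. Note that deeper astrocytes will also recombine.

2. Request a pilot of about three mice per method, using animals with the gene intact and treating tamoxifen induction as the positive control. Check plasmid delivery in sections from parallel animals. This is worthwhile because the evidence covers only one electroporation protocol in young adults, and rare late contributions remain possible.

3. Fix a minimum sphere diameter before scoring. Tally smaller objects separately. Electroporated cells make red clusters of 5-10 cells that are most common at around two weeks and nearly gone by four. Sequencing these would profile the wrong population.

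4. Passage a sample of red spheres to establish self-renewal. Red neurons in sections are no substitute, since electroporated cells produce a few of those anyway.

5. Calculate p as full-sized red spheres divided by all full-sized spheres. Mice per genotype then equals 180/(p × 300), rounded up. Check p, yield and actual deletion in induced mutants too, and keep enough separate animals for biological replication.

6. If a method gives no red spheres among N, take 3/N as the approximate 95% upper bound on p, ignoring variation between mice. Abandon that method rather than entering the bound into your budget.

Finally, do not cite unchanged sphere counts after electroporated Cre as evidence that the factor is dispensable. The founders of those spheres would almost all still have the gene.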